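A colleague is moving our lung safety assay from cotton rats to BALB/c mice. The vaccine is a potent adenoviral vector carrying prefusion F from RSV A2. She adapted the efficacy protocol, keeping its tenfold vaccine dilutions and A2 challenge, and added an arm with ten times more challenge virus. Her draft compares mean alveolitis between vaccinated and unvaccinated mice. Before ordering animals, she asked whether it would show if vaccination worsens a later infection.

A clean result from this draft could be mistaken for safety during breakthrough infection when breakthrough had hardly been tested. With a potent vaccine and matched strain, lung protection can be nearly all-or-none, so responders have no culturable virus and infected animals have no antibodies. Extra inoculum does little to change that and tends to add background alveolitis.

The essential revision is to pair a mismatched strain with marginal vaccination.

1. Challenge with subgroup B at the ordinary inoculum. The cotton rat recipe is 10⁵ pfu of RSV B Wash 18537 seven weeks after vaccination, with lungs collected five days later. First confirm adequate infection and suitable timing in unvaccinated mice.

2. Vaccinate at the edge of seroconversion, because stronger doses cross-protect. In adult cotton rats, that means 2×10⁵ to 6×10⁵ particles, preferably the lower end. This window rests on one vaccine and one B strain, so it needs recalibrating in mice.

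3. Pilot the lot in two- to threefold steps, aiming for about three quarters seroconverting. Divide the number of seropositive, infected mice needed by their pilot fraction. If that were one quarter, obtaining 12 would take 48, plus a margin.

4. Count either binding or neutralizing antibodies before challenge as seropositivity. Separate seronegative infected, seropositive infected, and seropositive protected mice, since pooling can hide differences.

5. Confirm that formalin-inactivated vaccine causes significantly more alveolitis than mock vaccination or prior infection. Then compare each subgroup with all three controls.

If an A2 arm stays, add lung NS1 RT-qPCR normalized to beta-actin. Set positivity above the geometric mean of mock-challenged animals plus ten standard deviations, check that the signal tracks nasal titers, and report it separately, because RNA does not prove infectivity.

Keep some protective-dose groups too, since enhanced pathology can occur without culturable virus. Even reassuring mouse results cannot exclude risk in infants.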